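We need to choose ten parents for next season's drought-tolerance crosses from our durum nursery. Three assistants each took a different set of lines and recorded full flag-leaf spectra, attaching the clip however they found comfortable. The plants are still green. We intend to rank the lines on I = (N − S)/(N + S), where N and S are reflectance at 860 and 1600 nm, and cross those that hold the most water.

A quick ranking could select parents merely for having been scanned underneath. Dividing through by N gives I = (1 − q)/(1 + q), with q = S/N. The underside tends to raise N and lower S, so q shrinks and I grows with bulk water unchanged. Structure or composition is the likely cause, since the strong water bands make the top look wetter.

Therefore, fit the PROSPECT leaf model to each spectrum and rank on equivalent water thickness. Evidence that it ignores face is limited, so rescan some leaves on both sides and confirm agreement before crossing.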